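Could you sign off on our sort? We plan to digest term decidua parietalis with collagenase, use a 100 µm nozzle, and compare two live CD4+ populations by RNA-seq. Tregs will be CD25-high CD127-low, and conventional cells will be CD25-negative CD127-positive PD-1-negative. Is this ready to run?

Both gates admit only textbook examples. Criteria like that remove atypical members, making the remainder look more distinct than the populations really are. Electrophysiologists face this with tiny tumour-derived immune cells, whose valid recordings would probably fail current thresholds suited to larger cells.

Here you risk losing CD127-positive Tregs, along with PD-1-high FOXP3-negative cells that are probably conventional effectors. Activation genes common to both lineages could then seem Treg-specific.

Add CD26, and sort decidual Tregs as CD25-high CD26-low, ignoring CD127. Leave a gap, then take CD25-low/intermediate cells as conventional, whatever their PD-1. Reserve CD25/CD127 gates for blood. Since other labs report mixed results, first stain spare aliquots from several donors with your panel plus FOXP3 and Helios, and compare both Treg gates for purity and recovery.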